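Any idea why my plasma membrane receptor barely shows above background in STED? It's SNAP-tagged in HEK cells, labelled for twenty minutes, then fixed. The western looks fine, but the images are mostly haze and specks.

My best bet is too little dye on the receptor, with stuck or unwashed dye supplying the haze and specks. A western shows that the protein is made, but not that it reaches the surface or gets labelled.

To tell the causes apart, label expressing and untransfected cells side by side and view them in confocal, live and then fixed. Stain a spare, unpermeabilised well with an antibody against an extracellular epitope.

1. If the antibody gives a clear rim but the dye doesn't, labelling is poor. Use fresh substrate from a dry DMSO stock at 1 to 5 µM for 30 minutes at 37 °C. For an extracellular tag, choose an impermeant STED dye, such as a STAR RED SNAP substrate. A cytoplasmic tag needs a permeant one, such as SiR, for about an hour.

2. If untransfected cells have specks too, the dye is sticking or aggregating. Dilute it in medium with 0.5% BSA, spin it before use and wash three times, allowing permeant dyes another 30 minutes in fresh medium.

3. If the antibody shows no rim either, the receptor is probably trapped inside. Use less DNA, wait 48 hours and check that any N-terminal tag follows a signal peptide. If the rim turns into vesicles during labelling, use impermeant dye at 4 °C to stop uptake.

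4. If the rim disappears on fixation, use fresh 4% formaldehyde for 15 minutes, without methanol or detergent.

5. If confocal looks good and only STED fails, suspect bleaching or misalignment. Check the beam overlap on beads, start at about 20% depletion power with time gating, and avoid Alexa Fluor 647, which bleaches quickly in STED.

Focus on the cell edge first, where the membrane is seen side on and looks brightest. If it is still dim, reclone with HaloTag and label with 200 nM JF646 or SiR ligand, which often gives considerably more signal than the SNAP equivalent.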